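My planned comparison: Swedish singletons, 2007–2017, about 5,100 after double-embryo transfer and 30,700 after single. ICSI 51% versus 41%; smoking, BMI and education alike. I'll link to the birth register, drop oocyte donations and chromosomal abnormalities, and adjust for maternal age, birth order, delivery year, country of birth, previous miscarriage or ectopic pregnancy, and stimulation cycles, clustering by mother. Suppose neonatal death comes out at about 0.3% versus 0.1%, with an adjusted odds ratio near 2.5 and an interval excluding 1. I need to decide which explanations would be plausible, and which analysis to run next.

The plausible explanations are a vanished co-twin, leading to prematurity or growth restriction, and selection of poorer-prognosis patients or embryos for double transfer. Next, I'll stratify by embryo stage and fresh versus frozen transfer, then compare gestational age, birthweight and causes of death, using early ultrasound records where available to identify vanished twins.

Could omitting ICSI, smoking, BMI and education have produced the association? The last three are alike between groups, so they have little room to create or mask a difference. ICSI differs by only ten percentage points. Even if it doubled neonatal mortality, it would inflate the ratio by roughly 1.51/1.41, or 1.07, taking 2.5 to about 2.3. These omissions don't change my reading.

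The rates imply roughly 15 versus 31 deaths, an absolute excess of about two per thousand, so the estimate will be imprecise and the commoner outcomes will be more informative about mechanism. I'll treat gestational age as a mediator. An excess concentrated in pregnancies that began with two sacs would favour co-twin loss.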